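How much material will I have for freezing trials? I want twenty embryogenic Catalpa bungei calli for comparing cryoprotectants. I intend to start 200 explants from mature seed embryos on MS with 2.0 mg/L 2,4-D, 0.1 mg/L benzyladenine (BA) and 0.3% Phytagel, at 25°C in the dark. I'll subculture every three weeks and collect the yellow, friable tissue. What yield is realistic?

Best answer. Your supply depends on a general-purpose method that is being treated as routine preparation. Methods that work in many species still fail in some, and when the real experiment lies downstream, the failure tends to be noticed only when the material is due.

The induction medium is the weak link here, and your yield could well be zero. On 2,4-D with so little cytokinin, mature embryos of this tree form brown callus or none, and the brown tissue dies after transfer. Nobody has established why. The evidence is limited to one genotype, but I wouldn't schedule any freezing around that medium.

Start instead on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), keeping your other conditions. Somewhat more than half of the explants should give green callus. Save the green, compact pieces, even though they look nothing like what you meant to collect.

On DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days, just under half become yellow-green. Move those to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, where about one in six becomes embryogenic. Multiplied together, that is roughly four per hundred explants, so for twenty calli, put at least 500 explants on the BA-rich medium and allow time for both transfers.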